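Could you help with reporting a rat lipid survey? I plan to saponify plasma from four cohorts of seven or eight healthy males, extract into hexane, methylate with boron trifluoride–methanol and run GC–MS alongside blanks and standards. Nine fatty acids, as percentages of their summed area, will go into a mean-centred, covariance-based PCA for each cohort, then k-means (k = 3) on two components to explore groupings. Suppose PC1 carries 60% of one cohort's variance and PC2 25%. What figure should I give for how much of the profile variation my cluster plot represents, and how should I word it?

I can add the two shares because principal components are uncorrelated, but I should check what the resulting 85% describes. Alkali releases esterified fatty acids, so I am measuring the total plasma pool. It also leaves them as soaps, so the usual acidification must precede hexane extraction, and standards carried through the procedure would expose an omission. Hot boron trifluoride and air can degrade polyunsaturates, while solvents and plastics can contribute palmitate and stearate. These effects would need to rival the differences between rats to reshape the components, which seems unlikely with uniform handling and clean blanks.

I also wonder about leaving the variables unscaled. An abundant acid with a standard deviation of two percentage points contributes a hundred times the variance of a minor one at 0.2, so a few acids will probably drive the plot. That is the weighting covariance PCA is meant to give, and it leaves the figure valid.

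I would report 85% and write: "PC1 (60%) and PC2 (25%) together accounted for 85% of the variance in the relative peak areas of nine plasma fatty acids in this cohort (mean-centred, unscaled PCA). Exploratory k-means clustering (k = 3) used these two scores." I would show the loadings alongside and give each cohort its own figure.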